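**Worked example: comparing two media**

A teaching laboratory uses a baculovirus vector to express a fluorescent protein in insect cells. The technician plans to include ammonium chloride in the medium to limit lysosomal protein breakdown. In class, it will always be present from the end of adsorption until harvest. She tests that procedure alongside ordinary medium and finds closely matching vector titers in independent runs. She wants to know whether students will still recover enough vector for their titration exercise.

The direct comparison answers her question. Unchanged yield under constant exposure misleads when it is taken to mean that acidification is unnecessary, because a dose first given during exponential growth may still inhibit strongly. Here, however, the class will follow exactly the schedule she tested, and only the yield matters. She should calculate log10(treated/control) for each run and check that the confidence interval of the mean excludes any loss the exercise could not tolerate. If it does, she can adopt the medium without testing other starting times.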